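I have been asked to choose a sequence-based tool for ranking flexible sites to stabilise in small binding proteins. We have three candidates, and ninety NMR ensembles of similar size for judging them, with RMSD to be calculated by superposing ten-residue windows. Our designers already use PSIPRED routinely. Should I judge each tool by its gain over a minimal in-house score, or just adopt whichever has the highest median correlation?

Swinging domains might seem likely to distort the RMSDs, but local superposition removes rigid-body motion.

The real difficulty is that all the contestants can draw on the same easy distinction. When broad classes account for much of a ranking, every method that recognises them looks competent, and one will come first even if none knows anything more.

Here the distinction is between loops, which usually vary more, and regular structure. Our designers can already see that. Picking the highest median could commit us to making mutants on the strength of a ranking that tells us nothing new.

I will judge by gain, then. A tool must do better than PSIPRED output recoded as helix 1, strand 2 and coil 3, a bar that established predictors can miss. For every protein I will take the tool's Spearman correlation minus the rule's, with ties averaged, and examine the median difference and a Wilcoxon signed-rank test, allowing for three comparisons. CABSflex, run on one model each, should mark the practical top at around 0.7. If no candidate clearly improves on the rule, I will recommend that we keep using the rule.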